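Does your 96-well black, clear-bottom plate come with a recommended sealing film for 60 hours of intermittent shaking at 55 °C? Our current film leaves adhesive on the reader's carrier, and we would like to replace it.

I can't confirm a manufacturer's recommended pairing, as I'm not the plate supplier, but my first choice would be a clear polyolefin qPCR film with pressure-activated, encapsulated silicone adhesive. These films are barely tacky until pressed against the well rims, so they leave little residue, and they are made for temperatures well above 55 °C. Applied Biosystems MicroAmp Optical Adhesive Film is an easily obtained qPCR film to try alongside. Ratings usually refer to short runs on polypropylene, so ask for samples and confirm suitability for your plate, which is probably polystyrene.

Residue on the carrier usually comes from film overhanging the plate or warm adhesive creeping out at the edges. Apply the film to a dry plate at room temperature, press firmly over every rim with a paddle or roller, then remove the end tabs and trim anything that could touch the carrier. That alone may cure the problem with your current film.

If you read from the bottom, adhesive aluminium foil is a good alternative when evaporation is the main concern, although it needs the same trimming. Heat sealing avoids tacky adhesive altogether, but only use it if both plate and seal are specified as compatible, since polystyrene can distort. I would avoid breathable films and loose lids, which lose too much water over 60 hours.

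Before committing samples, run the full programme with your usual volume of buffer, putting dye in alternate wells. Weigh the sealed plate before and after, and look for lifted corners, low edge wells and dye transfer. I would aim for less than about 5% liquid loss. If only the perimeter suffers, fill those wells with buffer and use the inner 60.

Remove the old residue first, because it can stop the plate seating flat. Isopropanol on a lint-free wipe usually works, provided the reader's manual allows it. Keep it away from the optics, and decontaminate first if you run infectious material.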